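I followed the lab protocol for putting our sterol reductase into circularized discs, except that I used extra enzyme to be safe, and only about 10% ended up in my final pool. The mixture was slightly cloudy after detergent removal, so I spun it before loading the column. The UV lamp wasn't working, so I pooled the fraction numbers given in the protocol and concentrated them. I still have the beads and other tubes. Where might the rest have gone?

My best bet is the pellet from that spin. Extra enzyme without extra scaffold and lipid can exceed what the discs accommodate, and the surplus aggregates as detergent leaves, which fits the cloudiness. I'd look in this order:

1. Resuspend the pellet in SDS sample buffer. If the enzyme is there, return to the protocol ratio, or try one enzyme per ten scaffolds.
2. Check the unpooled fractions on both sides of your pool, including the void. Loaded discs can elute earlier, and fraction numbers shift between setups. Discs with two enzymes might instead run later, because the second displaces lipid within a fixed belt. Good discs can be pooled if their enzyme to scaffold band ratio matches your pool's.
3. Test the concentrator flow-through for a leak and an SDS rinse of its membrane for stuck protein. If either is positive, use a fresh device and concentrate more gently.
4. Extract the beads with SDS buffer. If they hold much enzyme, use fewer next time, added in portions.

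Run these on one gel beside the starting enzyme and final pool, loading the same proportion of each where possible. Don't boil them, since membrane proteins often aggregate, and blot if the fractions are too dilute.

Meanwhile, keep the fractions at 4 °C. Those after the void containing both enzyme and scaffold are worth assaying, whereas pelleted enzyme is unlikely to be rescued. Until the lamp is fixed, choose fractions by gel or NanoDrop before pooling.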